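A psychologist would naturally assume that a few attracting points explain why remembered dot positions drift within a picture. Yet fitting a preset number can merge neighbouring regions and misplace them. Passing each person's response to the next, repeatedly, reveals the distribution without dictating a count. In general, a model given the wrong shape distorts its adjustable values to compensate.

Exercise.

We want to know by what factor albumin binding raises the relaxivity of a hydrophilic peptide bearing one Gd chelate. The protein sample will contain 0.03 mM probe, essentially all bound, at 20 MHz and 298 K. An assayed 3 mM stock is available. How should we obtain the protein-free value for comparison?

Solution. Fitting a line presets the number of relaxivities at one, like presetting the attracting points, and the slope becomes a misplaced compromise. Such peptides can double their r1 between 0.02 and 2 mM, probably by clustering and tumbling more slowly. The protein-free value would then be too high, and the gain from binding too small.

Here we reveal the shape by dilution. Prepare eight protein-free samples from 0.02 to 2.5 mM, adding one at 0.03 mM, and replicate the blank and dilute tubes. Divide each tube's rate above buffer by its Gd concentration, and plot these r1 values against log concentration. A flat plot justifies one slope. If the plot rises, use the value at 0.03 mM as the denominator and state that concentration.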